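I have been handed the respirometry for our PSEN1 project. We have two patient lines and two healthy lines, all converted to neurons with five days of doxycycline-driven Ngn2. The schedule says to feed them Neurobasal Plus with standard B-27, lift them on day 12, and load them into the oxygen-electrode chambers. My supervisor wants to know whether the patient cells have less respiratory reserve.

The supplement catches my eye. Standard B-27 supplies vitamin E, glutathione, catalase and superoxide dismutase, which probably cushion the stress that sets mutants apart. They could look healthy on any instrument.

So when doxycycline comes off on day 5, I'll move all four lines into 2% B-27 minus antioxidants and feed every three days. That becomes my primary comparison, with sister cultures in complete B-27 to test dependence on the supplement.

I also need a day 20 harvest. With Ngn2 alone, the deficit may take that long, whereas adding miR-9/9* and miR-124 can bring it forward to day 12.

In the chambers, I'll record baseline, add oligomycin, titrate FCCP, and finish with rotenone and antimycin A. My endpoint is (FCCP rate − final rate)/(baseline − final rate). Nuclear counts and maturation markers should reveal any selective death or lagging differentiation.

Results differ between labs, so I'll pilot both media first. If a gap opens, I'll call it vulnerability under reduced antioxidant support.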